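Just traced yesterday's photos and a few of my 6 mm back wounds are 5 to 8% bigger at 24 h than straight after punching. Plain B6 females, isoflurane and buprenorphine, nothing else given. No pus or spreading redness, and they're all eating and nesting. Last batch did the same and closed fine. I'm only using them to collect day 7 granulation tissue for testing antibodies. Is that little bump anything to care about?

No, that's normal. Fresh wounds often widen a little over the first day as skin tension pulls the edges back and early swelling sets in, before contraction gets going. A 5 to 8% increase in area is also only about 0.2 mm in diameter, which posture or tracing alone can produce.

With healthy mice and a previous batch that closed fine, there's no reason to expect any effect on your granulation tissue. Carry on and collect at day 7. When you harvest, take a 2 mm rim of intact skin with each wound, which gives you a handy comparison for each antibody on the same section.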